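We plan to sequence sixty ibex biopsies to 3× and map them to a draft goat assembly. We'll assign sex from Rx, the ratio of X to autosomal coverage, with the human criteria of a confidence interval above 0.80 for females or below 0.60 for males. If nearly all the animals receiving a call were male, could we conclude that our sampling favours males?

Look at where your criteria were set: in another species, on another reference. A calibration absorbs the peculiarities of its source and projects them onto whatever comes next. Molecular modellers see this when an AMOEBA charge-distribution adjustment, fitted to small alcohols, makes glucose bond too weakly to water.

Your rule expects ibex females to score as women do. If they score lower, they will vanish into the undetermined group and leave an apparent excess of males. I can't say that ibex will, but sheep on Oar_v4.0 do, possibly because the assembly is incomplete. Ewes average about 0.74 and rams 0.42, even with good modern DNA.

You therefore couldn't infer biased sampling yet. Plot every animal, including the uncalled ones. A tight undetermined group at nearly twice the male value would point to misplaced cutoffs. Put new ones in the gap, as sheep require with their lower bound above 0.65 for XX and upper bound below 0.50 for XY. Check your own limits on ibex of known sex, then recount.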